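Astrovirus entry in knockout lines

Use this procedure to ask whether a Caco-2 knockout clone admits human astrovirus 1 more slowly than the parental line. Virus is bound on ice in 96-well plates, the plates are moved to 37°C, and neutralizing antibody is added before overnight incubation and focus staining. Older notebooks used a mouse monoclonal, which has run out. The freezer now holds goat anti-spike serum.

1. Fix the serum's dilution, exposure time and temperature, because escape timing depends on the stopping procedure.
2. On parental cells, add serum at 0, 30, 60, 120, 180 and 240 minutes. Half-escape may take two hours, so monoclonal or genome release timings could leave too few foci.
3. Require nearly empty time-zero wells, which confirm neutralization.
4. Divide counts by no-serum counts and interpolate to 0.5, adding earlier or later samples until that value is bracketed.
5. Compare lines at that time, each against its own no-serum wells, to allow for differences in overall infection.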